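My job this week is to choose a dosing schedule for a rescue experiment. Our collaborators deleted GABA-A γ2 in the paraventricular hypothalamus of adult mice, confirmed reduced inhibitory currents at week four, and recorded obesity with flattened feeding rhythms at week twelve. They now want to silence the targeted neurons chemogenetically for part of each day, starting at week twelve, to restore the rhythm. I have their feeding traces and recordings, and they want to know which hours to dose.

Most people would begin by dosing when control inhibition peaks. But that assumes there are still neurons to silence. Adult γ2 deletion can kill these cells by weeks eight to twelve, and a lesion here also causes obesity and flat rhythms. A failed rescue would then tell me nothing about timing.

Before choosing hours, I need tissue from weeks four, eight and twelve, stained for cleaved caspase-3 and counted with a neuronal marker independent of the virus. Cre-injected wild types will reveal vector toxicity. The evidence for degeneration is mostly qualitative, so I need our own time course, lined up against the onset of the feeding changes.

If cells are disappearing, I will propose another model. Floxed mice carrying a Rosa26 lox-stop-lox γ2 copy would receive Cre as adults, swapping cycling expression for constant expression. I will check for steady, near-normal protein at four times of day, preserved inhibitory currents without a day–night difference, and survival through the final dose. If those mice lose their feeding rhythm, scheduling a rescue makes sense.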